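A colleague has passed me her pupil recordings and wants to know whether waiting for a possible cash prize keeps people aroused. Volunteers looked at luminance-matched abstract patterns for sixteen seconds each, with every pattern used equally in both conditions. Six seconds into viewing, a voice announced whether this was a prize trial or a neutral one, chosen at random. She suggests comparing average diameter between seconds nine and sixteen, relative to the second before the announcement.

Do I lose anything by starting so late? I would if I were comparing image categories, since their responses can diverge within half a second and a brief constriction could vanish from the score. But these conditions share the same patterns and are indistinguishable until the voice speaks. The onset response cannot carry a prize effect, and she is asking about sustained arousal.

I'll use her window. I'll subtract the 5-6 second baseline from each 9-16 second mean, average by person and condition, and run a paired comparison.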